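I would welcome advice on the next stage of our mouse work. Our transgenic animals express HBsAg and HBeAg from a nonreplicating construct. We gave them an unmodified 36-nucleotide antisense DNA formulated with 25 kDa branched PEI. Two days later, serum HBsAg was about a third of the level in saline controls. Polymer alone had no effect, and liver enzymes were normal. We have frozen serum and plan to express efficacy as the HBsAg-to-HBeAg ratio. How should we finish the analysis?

You need one more group before you can attribute this to antisense activity: mice given non-targeting DNA in the same PEI. In cultured hepatoma cells, such complexes can cut secreted HBsAg by about half without toxicity. The activity belongs to the assembled short-DNA complex, so saline, polymer, free oligo and plasmid complexes cannot stand in for it. Evidence in animals is sparse, and you should not assume that the culture figure applies to serum.

1. Prepare an irrelevant 36-mer with the same strandedness and backbone. Formulate it at the same PEI-to-DNA mass ratio, and give it by the same route and schedule, alongside fresh antisense and saline groups.

2. Pair every antisense dose with an equal control dose. At this length, background suppression may persist as the dose comes down.

3. Express each animal's HBsAg relative to its pretreatment bleed. With T as the antisense group's value and C as the non-targeting group's, calculate specific knockdown as 1 − T/C. For illustration, a third of the saline level against a control at half would mean about 33% knockdown, although it looks like 67%. Present both groups against saline too, because the formula treats the effects as multiplicative.

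4. Set the antigen ratio aside. HBeAg can stay steady in producer cells, yet these complexes can lower both antigens in other systems, including mice given a viral plasmid. Report it separately until you know that the control complex leaves it stable in your strain. Even stable HBeAg would not prove specificity.

5. Quantify the target transcript in liver. If your oligo directs RNA degradation, the level should be lower than in the non-targeting group.

6. Confirm the result with a second carrier suitable for mice, using labeled oligo to verify liver uptake. Piloting in cells will save animals. Continue with a formulation whose control stays near saline values.

If the antigen drop needs PEI and the irrelevant DNA reproduces it, attribute it to the formulation.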